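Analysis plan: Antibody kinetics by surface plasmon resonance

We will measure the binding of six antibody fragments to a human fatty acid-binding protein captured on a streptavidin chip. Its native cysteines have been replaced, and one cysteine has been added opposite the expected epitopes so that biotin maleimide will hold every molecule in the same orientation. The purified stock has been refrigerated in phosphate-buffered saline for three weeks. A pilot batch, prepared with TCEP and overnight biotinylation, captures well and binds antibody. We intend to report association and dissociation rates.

Sensorgrams will be analyzed only for batches with confirmed reduction and a verified attachment site. Good capture establishes neither. A surface cysteine can become locked in a disulfide dimer that withstands TCEP, and long exposure to maleimide then biotinylates amines. That material still sticks to streptavidin and binds antibody, but mixed orientations and masked epitopes can distort the kinetics.

**Reduction.** We will compare untreated stock, TCEP-treated stock and stock given 10 mM DTT for 30 minutes at room temperature by nonreducing SDS-PAGE. If a band remains at twice the monomer mass, we will vary concentration and time. The batch will be reduced under a condition giving essentially complete conversion to monomer. TCEP resistance is documented too narrowly to predict for this protein, so the gel will determine the reagent.

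**Conjugation.** We will desalt thoroughly to keep DTT from quenching the maleimide, then immediately add a fivefold molar excess of reagent near pH 7.4. After two hours at room temperature, free reagent will be removed. A cysteine-free version processed alongside should acquire almost no biotin.

**Stoichiometry.** Intact mass should show about one biotin per chain. Low incorporation will prompt a review of reduction and desalting, with reagent excess and reaction time held fixed. A biotinylated dimer that DTT dissociates will count as evidence of attachment outside the cysteine.

**Location.** Because intact mass gives only a count, tryptic peptides will be sequenced by tandem mass spectrometry. The search will allow the reagent's adduct mass, and that mass plus 18.011 Da for hydrolysis, on cysteine, lysine and the amino terminus. Acceptance requires modification of the cysteine alone.

**Fitting.** Reference-subtracted curves from accepted material will be fitted to a one-to-one model. Pilot data will be included only if that batch meets the same criteria.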